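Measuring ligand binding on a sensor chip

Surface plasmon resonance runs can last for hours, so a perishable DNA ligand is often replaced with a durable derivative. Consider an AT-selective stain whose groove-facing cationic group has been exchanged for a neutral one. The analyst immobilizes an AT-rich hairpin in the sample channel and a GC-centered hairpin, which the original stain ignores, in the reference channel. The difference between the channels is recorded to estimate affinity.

The reference hairpin was chosen for a molecule that still had its cationic group. That group may have both secured AT binding and prevented GC binding, so the derivative could prefer the reference, making the difference small or negative.

Use a DNA-free reference instead. Titrate both ligands in one buffer over matched hairpins with zero, one or two GC substitutions, fit each dissociation constant, and rank the hairpins for each ligand. Substitute the derivative only if the rankings agree. Evidence for inversion is limited and comes from crosslinking, so measure it before assuming it.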